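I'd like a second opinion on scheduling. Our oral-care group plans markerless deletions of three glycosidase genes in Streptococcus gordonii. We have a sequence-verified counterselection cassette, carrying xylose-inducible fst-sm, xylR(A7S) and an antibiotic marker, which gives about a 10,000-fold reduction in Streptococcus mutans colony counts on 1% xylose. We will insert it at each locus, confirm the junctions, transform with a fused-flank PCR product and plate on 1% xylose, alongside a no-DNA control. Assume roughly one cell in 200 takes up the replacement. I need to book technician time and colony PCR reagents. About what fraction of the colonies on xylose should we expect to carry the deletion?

The arithmetic is attractive. With one replacement per 200 cells and one surviving cassette carrier per 10,000, you would get about 50 deletions per background colony, or 98%. But the survival figure belongs to S. mutans, and you are plating S. gordonii.

Some concerns look small. Spontaneous cassette mutations are already included in the S. mutans background, your transformation frequency is given, and S. gordonii readily recombines linear DNA. Losing a glycosidase should rarely prevent growth on rich medium.

The larger uncertainty is whether xylose kills this host. Enough must enter to relieve repression, the promoter must produce enough Fst-sm, and the cell must be susceptible to that small membrane toxin. The toxin comes from S. mutans, and neither its potency nor the level of induction need carry over to another species. Correct sequences and junctions establish none of this. Your no-DNA plate would reveal a failure, but only after you had built the strains and committed the technician's time.

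The yield is very sensitive to that difference. A 1,000-fold reduction gives about 83% deletions, a 100-fold reduction gives 33%, and a tenfold reduction gives 5%. Without effective killing, you are back at 0.5%, which means about 600 colony PCRs per locus for a 95% chance of finding one deletion.

I would therefore not book on 98%. My working expectation is that deletions will be a minority, possibly only around one percent, although that is a judgment about an untested transfer and the cassette could perform well. Book just the first insertion, then plate dilutions of that strain with and without 1% xylose. If survival is about one in 1,000 or lower, eight colonies per locus will be ample. If it is much above one in 100, switch counterselection, for example to mutant pheS with chlorophenylalanine, before scheduling the rest.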